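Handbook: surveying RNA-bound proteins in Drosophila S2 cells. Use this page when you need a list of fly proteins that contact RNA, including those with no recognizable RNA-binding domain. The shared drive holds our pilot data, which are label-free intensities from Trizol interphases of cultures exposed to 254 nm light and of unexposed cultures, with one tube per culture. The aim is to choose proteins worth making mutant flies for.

Treat pilot hits as UV-enriched candidates. Crosslinked complexes bring extra free protein into the interphase, so a control extracted alone understates background in every replicate.

1. Label two cultures by SILAC, irradiate one, and **combine equal amounts before extraction**. This matters most, because free protein from both is then recovered equally.
2. Emulsify the resuspended interphase with chloroform and add lithium chloride in isopropanol. Alternate gentle inversion with one-minute rests at least five times, vortex, pellet, and rinse with 95% methanol. Deplete DNA and repeat. Ordinary methanol precipitation would also collect free protein.
3. Calculate bound over free protein as (CL − nCL)/(2 × nCL), using irradiated (CL) and unirradiated (nCL) intensities. Distrust values below 1 and scarce proteins, since even trace crosslinks can reach significance.
4. Immunoblot equal, protease-free aliquots with and without RNase. Claim binding only if digestion strengthens the normal-sized band, which shows that attached RNA was retarding the protein. An unchanged band leaves binding unproven.
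5. Include unirradiated material, a known binder, tubulin, and an RNA stain. The evidence comes mainly from human cells, so these check performance in flies.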